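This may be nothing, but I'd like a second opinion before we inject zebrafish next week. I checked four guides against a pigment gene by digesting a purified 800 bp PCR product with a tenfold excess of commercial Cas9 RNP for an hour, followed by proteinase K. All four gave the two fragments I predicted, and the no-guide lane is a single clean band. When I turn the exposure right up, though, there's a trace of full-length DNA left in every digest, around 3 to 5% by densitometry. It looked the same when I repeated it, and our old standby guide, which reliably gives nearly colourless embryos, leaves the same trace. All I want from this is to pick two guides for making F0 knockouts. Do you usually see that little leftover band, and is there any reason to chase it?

A trace like that is normal, and I wouldn't chase it. It usually reflects a few uncleavable molecules, such as imperfect or misannealed PCR products, and your standby shows it is compatible with excellent knockouts.

All four guides pass, and a digest with excess RNP won't rank their activity in embryos. Pick two with non-overlapping sites in early shared coding exons or an essential domain, favouring good off-target and predicted frameshift scores. Then inject next week as planned, with the standby as your positive control.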